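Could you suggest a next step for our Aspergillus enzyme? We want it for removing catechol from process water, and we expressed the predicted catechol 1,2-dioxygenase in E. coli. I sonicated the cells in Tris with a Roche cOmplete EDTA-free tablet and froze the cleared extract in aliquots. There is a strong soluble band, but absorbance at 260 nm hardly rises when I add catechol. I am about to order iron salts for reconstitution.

The usual response to a soluble but inactive iron enzyme is to supply iron, but that assumes the extraction preserved whatever activity was there. Your tablet can remove more than nine tenths of the activity of a yeast catechol 1,2-dioxygenase, despite containing no EDTA, and freezing can destroy it too. The evidence comes from a single enzyme, so check your mold protein directly.

1. Grow fresh expression and empty-vector cultures, and divide each pellet in two. Lyse them cold near pH 7.5, giving one half your usual tablet dose and the other none. Leave EDTA out of both. This is the comparison that matters most.
2. Clear the extracts and assay them promptly. Do not freeze them or leave them for tomorrow, since a day in the refrigerator can cost about half the activity.
3. Record absorbance at 260 nm with about 0.5 mM catechol in 50 mM Tris-HCl, pH 7.5, at 20-25°C. Run a known-active enzyme too, remembering that it may tolerate additives that yours cannot.
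4. Subtract the matching empty-vector slope. Calculate U/mL as (corrected absorbance change per minute × assay volume) / (16.8 × path length in cm × sample volume), with both volumes in mL.
5. Add cocktail to some of the tablet-free extract, reproducing the original concentration and contact time, and measure again.

If omission reveals activity and addition suppresses it, you have confirmed interference and your gene works. Repeat any other negatives prepared in that buffer. Until then, label the present result inconclusive. Desalting your old aliquots cannot settle it, because nobody knows whether the inhibition reverses.

Should the unprotected protein degrade, test single inhibitors in the same way, or purify quickly, desalt and keep it at 4°C. Iron loading, tag position and other substrates become worth pursuing if the fresh, tablet-free extract is also inactive.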